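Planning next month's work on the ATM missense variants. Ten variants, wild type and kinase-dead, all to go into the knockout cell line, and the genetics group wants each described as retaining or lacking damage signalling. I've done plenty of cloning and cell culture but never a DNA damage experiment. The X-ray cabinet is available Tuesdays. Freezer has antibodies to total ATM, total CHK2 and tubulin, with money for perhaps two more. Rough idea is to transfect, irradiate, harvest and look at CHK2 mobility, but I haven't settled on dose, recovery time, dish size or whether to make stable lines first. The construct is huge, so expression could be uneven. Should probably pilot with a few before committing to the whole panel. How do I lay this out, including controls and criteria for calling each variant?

I'd pilot transient transfections and spend the antibody money on phospho-CHK2 Thr68 and phospho-KAP1 Ser824. CHK2 mobility is hard to score when untransfected cells contribute most of the protein, whereas the phospho signals should come mainly from rescued cells. A partly active variant could also shift too little CHK2 to see, even when wild type shifts on the same blot, so don't call a variant negative on mobility alone.

Use the first Tuesday for empty vector, wild type, kinase-dead and two variants, plus parental cells if available. Seed six-well plates, transfect on Sunday with about 2.5 µg DNA per well, and compare 0, 2 and 5 Gy, harvesting after 30 and 60 minutes at 37°C. Keep unirradiated controls on a separate plate that makes the same trip. Choose the lowest dose that clearly separates wild type from kinase-dead, since high doses can hide partial defects and recruit related kinases.

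Lyse on ice with protease and phosphatase inhibitors, sonicate, and load 20 to 30 µg. ATM is about 350 kDa, so use a 3 to 8% Tris-acetate gel and overnight wet transfer, with a 10% gel for the rest. Then run the panel on three Tuesdays from independent transfections, with and without irradiation, including empty vector, wild type and kinase-dead on each blot.

Normalise phospho-CHK2 to total CHK2 and phospho-KAP1 to tubulin, subtract the unirradiated values, and scale kinase-dead to 0% and wild type to 100%. Fix cutoffs beforehand: I'd start with above 70% on both readouts for retaining, below 30% for lacking, and anything between or discordant as intermediate. Titrate wild-type DNA so you can compare at matched ATM levels, and report poorly expressed variants separately, since they may be unstable. Clinical classification also needs known benign and pathogenic controls.

Make stable pools, for example with piggyBac, only if wild-type rescue is weak or expression stays erratic, as ATM is too large for efficient lentiviral packaging. Grow the plasmids in a recombination-resistant strain at 30°C and sequence each prep fully, because ATM cDNA rearranges readily.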